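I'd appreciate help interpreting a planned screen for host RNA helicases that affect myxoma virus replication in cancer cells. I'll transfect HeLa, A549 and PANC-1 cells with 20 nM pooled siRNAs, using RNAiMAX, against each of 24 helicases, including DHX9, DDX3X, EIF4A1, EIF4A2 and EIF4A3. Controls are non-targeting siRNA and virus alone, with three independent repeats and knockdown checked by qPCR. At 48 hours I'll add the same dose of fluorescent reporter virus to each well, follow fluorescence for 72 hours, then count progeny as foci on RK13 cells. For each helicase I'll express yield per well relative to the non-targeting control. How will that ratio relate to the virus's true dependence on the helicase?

Yield per well measures a host factor's contribution only if knockdown leaves a comparable number of healthy cells to infect. That holds for dispensable genes, but several of your helicases are needed by the cells themselves. EIF4A3 is a core exon junction complex protein whose depletion commonly causes arrest and apoptosis, EIF4A1 supports most cap-dependent translation, and losing DDX3X or DHX9 can slow growth, depending on the line.

The effect could be large. Your cells have 48 hours of knockdown before infection and 120 hours before harvest. With a doubling time of roughly a day, arrest during just the second day would halve the cells available, and subsequent death could leave a fivefold or greater deficit. That is as big as a convincing hit, even with unchanged yield per cell. The fixed dose also means more virus per cell in depleted wells, while gaps in the monolayer hinder spread. Neither non-targeting siRNA nor qPCR captures this, and fluorescence and focus counts will agree because both depend on the number of producing cells.

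Incomplete depletion works the other way. Protein can persist after its mRNA falls, and EIF4A1 and EIF4A2 can partly substitute for each other, so a ratio near one doesn't exclude dependence.

I would expect your ratio to overstate dependence for helicases the cells need, with EIF4A3 the likeliest to give a low yield largely through cell loss. It could also hide a restrictive effect of such a helicase. For well-tolerated, effective knockdowns, it should be a reasonable guide. Count viable cells in parallel uninfected wells at infection and harvest, match the dose to cell number, and retest hits for yield per cell over a single cycle, with protein knockdown and rescue confirmed. Where viability collapses, treat the result as unresolved, because dividing by cell number cannot correct for dying cells.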